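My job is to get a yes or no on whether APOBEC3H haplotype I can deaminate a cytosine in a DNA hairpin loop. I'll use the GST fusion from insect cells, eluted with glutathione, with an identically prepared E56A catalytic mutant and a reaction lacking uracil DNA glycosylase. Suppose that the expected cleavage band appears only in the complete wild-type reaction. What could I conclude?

A stray nuclease is the first thought, but it would also cut without glycosylase, and that lane would be clean.

I notice that I'm testing an enzyme only after releasing it from its support, where fragile proteins can lose function. This very fusion can go from active on beads to undetectable in the eluate, for unknown reasons. To mislead me, though, that loss needs a conclusion resting on absent or weak product. Mine would rest on product being present. Inactivation can shrink a band, but cannot create one that requires both an intact active site and glycosylase.

Elution might well have cost activity, yet the answer would still be yes. I'd report that haplotype I can deaminate this substrate, with no need to repeat the assay on beads.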